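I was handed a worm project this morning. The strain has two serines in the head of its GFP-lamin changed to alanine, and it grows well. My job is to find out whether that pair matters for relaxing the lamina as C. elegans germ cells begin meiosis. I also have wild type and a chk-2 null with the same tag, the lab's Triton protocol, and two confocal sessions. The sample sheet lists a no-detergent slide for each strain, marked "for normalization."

What would I conclude if the mutant washed out normally? Very little, I think. Most of its sites are intact, and their phosphorylation might let Triton strip the lamin even if its usual movement into the nuclear interior has failed. I can only see that movement where the interior pool is preserved. So the no-detergent slides become a main experiment, and they get the first session.

I'll find mitotic nuclei and transition-zone crescents in every gonad and take one plane through the middle of each nucleus. Projecting would contaminate the interior with rim. I must also expose for the faint interior, because a denominator near zero would wreck the ratio.

Using mean intensities, I'll calculate Q = (rim − background)/(interior − background) per nucleus, then D = mean transition-zone Q/mean mitotic Q per gonad. I expect wild type below 1. My test is a direct comparison of D between strains, and my n is the number of gonads. A small pilot will tell me the spread and how many I need.

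The second session is for extraction. That means five minutes in 0.5% Triton X-100 in PBS, ten in 2% formaldehyde, a wash, and imaging within a day. I'll report meiotic rim brightness as a percentage of the same gonad's mitotic rims. Wild type should fade at entry and resist again by mid-pachytene, while chk-2 should hold its signal.

If D climbs toward 1 and lamin stays put, loosening is badly impaired. If only D changes, the pair contributes, probably with other sites. If neither changes, I'll record no detectable effect and propose mutating more sites together.

The ratio's advantage rests on thin evidence, so I'll judge it against my controls without inventing a threshold. Good growth doesn't rule out a defect, and increased peripheral heterochromatin would help corroborate one. I won't have measured stiffness or shown that these serines carry phosphate.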